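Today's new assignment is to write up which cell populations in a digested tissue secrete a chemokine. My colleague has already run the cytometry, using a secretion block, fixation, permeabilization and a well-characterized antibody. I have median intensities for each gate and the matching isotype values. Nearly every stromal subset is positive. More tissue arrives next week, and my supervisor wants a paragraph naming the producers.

What do these intensities actually tell me? The antibody could reach both sides of the membrane, so I have internal protein plus anything captured outside. Blocking secretion would not clear that coating, and the isotype cannot flag specific binding. If subsets capture unequally, even my ranking could be wrong.

My priority next week is therefore a surface measurement. After about four hours of brefeldin A, starting at digestion, I will stain half of each sample cold and intact, then fix and permeabilize it. The remainder gets stained after permeabilization, with matching antibody, concentration and settings. Each half needs its own background subtracted. From the medians, I will calculate total minus surface for internal signal and surface over total for surface fraction.

That arithmetic is approximate, and evidence for unequal capture is limited. If our surface signal is negligible, the worry largely disappears. I also need qPCR on sorted subsets, because internal protein could have been taken up.

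For now, I will write that the subsets stained positive in an assay that cannot separate synthesis from surface binding.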